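Purifying an enzyme is meant to give you a clean starting point for kinetics. But human UDP-glucose dehydrogenase from bacteria retains a host metabolite resembling its natural inhibitor. Repeat the assay all week and you will precisely measure an already inhibited enzyme. Replication cannot correct a baseline that contains the treatment.

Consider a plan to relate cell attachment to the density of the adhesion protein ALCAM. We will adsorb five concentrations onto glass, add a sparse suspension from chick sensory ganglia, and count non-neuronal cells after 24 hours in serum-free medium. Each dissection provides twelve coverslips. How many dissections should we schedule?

Before calculating power, ask whether the low end is really low, since a built-in supply compresses the differences you hope to detect. Our glass is the enzyme preparation, and cell deposits are its hidden passenger. We could spend months establishing a shallow slope and conclude that density hardly matters. Nor would a preliminary wash suffice, because the cells arrive afterwards.

Even sparse, serum-free cultures can attach well to glass within a day, apparently using proteins they shed. Other labs get mixed results, so spend the first dissection checking. Run bare glass beside glass passivated with polyethylene glycol, which should stay empty. Include passivated arrays of gold dots, 30 to 140 nm apart, holding ALCAM upright through a membrane-proximal His tag. Repeat that pilot, and calculate your sample size from the variation between dissections on those arrays.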